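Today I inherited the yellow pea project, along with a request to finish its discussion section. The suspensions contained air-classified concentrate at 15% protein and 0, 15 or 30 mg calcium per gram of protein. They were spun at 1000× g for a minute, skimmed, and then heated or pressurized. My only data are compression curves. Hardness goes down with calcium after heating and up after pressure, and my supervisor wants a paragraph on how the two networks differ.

I should remake the gels and put small-strain modulus and cut sections beside hardness before writing that paragraph. The calcium went in ahead of the spin, so it may have formed a weak gel that held on to the mixing air. Heat would merge that air into voids and pressure would shrink it. I could be looking at a sound network with holes in it.

I will start with the unset suspensions. Wherever tan δ, the loss modulus divided by the storage modulus G′, is below one, I will doubt that the spin worked.

For the set gels, I will locate the linear region by strain sweep and compare G′ at 1 rad/s, with a roughened plate against slip. Matching cores get two compressions, giving hardness and cohesiveness (second force area over first). Every treatment also gets cut open and photographed, since electron microscopy would sample too little area.

The paragraph depends on how these agree. If the heated gels keep their G′ but lose hardness and cohesiveness as voids grow, I will describe probable defects. If they lose both G′ and hardness and look solid inside, I can propose a weaker network. If the pressurized gels gain both, I can argue for reinforcement, with calcium bridging labelled as an inference.

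Should the voids differ, I will degas a calcium-free suspension, remix it gently after centrifuging, and ease the calcium in afterwards. This control is not validated, so I must confirm that voids actually decrease before judging any recovery in hardness. Persistent softness could reflect coarse aggregation.

Calcium chloride also lowers pH, so I need readings after addition and a pH-matched control. Finally, I will weigh the liquid released during setting. A fractional loss s takes protein from c to at most c/(1 − s), so losing a tenth could bring my 15% to nearly 17% and add firmness by itself.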